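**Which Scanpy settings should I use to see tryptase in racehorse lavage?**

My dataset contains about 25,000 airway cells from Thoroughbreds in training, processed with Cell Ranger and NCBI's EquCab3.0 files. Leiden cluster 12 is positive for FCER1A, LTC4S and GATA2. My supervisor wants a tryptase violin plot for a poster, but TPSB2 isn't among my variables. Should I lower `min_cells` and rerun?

**Best answer:** Sort cluster 12's markers by fold change and investigate any odd names, especially RET. Horse tryptase appears to be annotated under that symbol, in which case relaxing filters cannot reveal it.

Releases may differ, so pull the candidate's protein from your own reference and compare it with human tryptases. Expect strong homology, an intact histidine, aspartate and serine triad, and roughly 275 residues, against 1,100 for genuine RET. If that holds and expression follows FCER1A, plot RET and caption it "tryptase (annotated as RET)".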